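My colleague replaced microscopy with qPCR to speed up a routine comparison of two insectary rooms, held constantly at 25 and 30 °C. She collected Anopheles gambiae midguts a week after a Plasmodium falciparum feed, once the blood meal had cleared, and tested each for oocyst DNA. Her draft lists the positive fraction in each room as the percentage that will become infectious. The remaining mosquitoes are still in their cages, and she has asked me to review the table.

The assay measures established gut infection, and the table needs one further probability. At 25 °C nearly every mosquito with oocysts goes on to have gland sporozoites, so that entry is reasonable. Above 28 °C this conversion drops sharply, perhaps because oocysts are cleared or never burst. However sensitive the qPCR, an infection that will later fail still contains DNA.

She should test salivary glands from 10–60 remaining mosquitoes daily, favouring larger samples in the hot room, until prevalence levels off. Dividing that plateau by the midgut-positive fraction estimates conversion for each room. A low value that is still climbing means delay, whereas one that stays flat means infections have failed. The plateau belongs in her table.

If she cannot sample again, she should multiply the 30 °C entry by about one-seventh and carry forward the uncertainty in both numbers. Her midgut results already include early heat losses, and this factor covers only the later ones. She should label the estimate provisional, since evidence for the factor's exact size is limited.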